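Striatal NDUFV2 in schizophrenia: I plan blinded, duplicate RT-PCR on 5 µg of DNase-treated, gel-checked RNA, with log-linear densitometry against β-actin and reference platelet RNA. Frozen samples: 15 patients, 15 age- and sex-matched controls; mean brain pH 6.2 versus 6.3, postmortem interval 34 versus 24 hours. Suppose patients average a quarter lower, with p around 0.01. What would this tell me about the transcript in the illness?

Your groups differ in tissue history, so I would start with whether that could produce a quarter's reduction. Low brain pH accompanies prolonged agonal stress and lower levels of many energy-metabolism transcripts, which β-actin need not track. But your gap is only 0.1 unit. Explaining the whole result would require NDUFV2 relative to actin to change about eighteenfold per pH unit. Even a fairly steep dependence of roughly twofold per unit would contribute only about 7%, so pH could inflate the difference but is unlikely to create it.

The extra ten postmortem hours are less worrying. Brain mRNA is generally fairly stable over this range, you are checking integrity, and shared decay cancels in the ratio. NDUFV2 would need to disappear about 3% per hour faster than actin, equivalent to the ratio halving every day, which is unlikely.

Treatment is a limit on interpretation. Most patients will probably have taken antipsychotics, which act strongly on the striatum, and this comparison cannot separate their effects from those of the illness. Exposure records would help, although fifteen patients give little power to do so.

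I would read your result as reasonable evidence that striatal NDUFV2 mRNA, relative to β-actin, is lower in people who had schizophrenia, by roughly a quarter with a wide interval of about 7–40%. I would expect most of it to survive adjustment for pH and postmortem interval. Report it as an association with the illness as treated, without inferring that it causes the illness or lowers complex I activity.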